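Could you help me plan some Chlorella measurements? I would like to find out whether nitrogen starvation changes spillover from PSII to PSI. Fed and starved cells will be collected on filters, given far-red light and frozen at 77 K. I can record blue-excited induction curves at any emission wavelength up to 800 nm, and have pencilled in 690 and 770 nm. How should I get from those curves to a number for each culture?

In blue-excited State 1 leaves at 77 K, Fv/Fm falls until about 750 nm and then rises towards 780 nm, so a more distant PSI channel gives more apparent spillover. That pattern isn't established for algae, so let your cells determine the channel.

1. Give both cultures the same pretreatment, since state can alter the estimate. In leaves, at least 30 minutes of 720 nm light at 10 μmol m⁻² s⁻¹ induces State 1. Confirm that it does so in your cells.

2. For each culture, measure R = Fv/Fm at 690 nm and at 10 nm intervals from 730 to 780 nm, and save the Fm spectrum. Try the minimum of R first, although it need not be the purest channel. If 770 nm reads higher, report both.

3. Calculate S = [R(λ)/R690 − γ]/(1 − γ), the fraction of PSI fluorescence at Fm due to spillover. Here γ is the share of Fm coming directly from PSII, which otherwise passes for transfer. You are assuming pure PSII emission at 690 nm and constant intrinsic PSI fluorescence during induction.

4. Estimate γ for each culture by least squares over 730–780 nm, using γ(λ) = (a + bλ)/Fm(λ) and R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI. The unknowns are a, b and PSI's Fv/Fm, RI. Repeat with a scaled quadratic fitted to an isolated-PSII spectrum in place of the line. Avoid averaged templates with a vibronic shoulder, which give impossible values.

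5. Check that the fit follows any trough, RI is below every measured R, and γ lies between zero and R(λ)/R690. Passing shows only consistency, because the model presupposes a PSII tail and wavelength-independent Fv/Fm for each photosystem.

6. Present S for γ from 0 to 0.20. That range suits leaves at 760 nm, so extend it if your fits go higher.

Above all, let γ differ between fed and starved cells, because a shared value always preserves their order. Report a starvation effect only if it withstands that test.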